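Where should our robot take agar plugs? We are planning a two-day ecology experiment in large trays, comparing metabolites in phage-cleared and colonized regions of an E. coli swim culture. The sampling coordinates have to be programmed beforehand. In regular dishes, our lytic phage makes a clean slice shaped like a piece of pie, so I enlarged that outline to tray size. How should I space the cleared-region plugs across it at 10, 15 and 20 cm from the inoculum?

Best answer: Map a full-size pilot first, because many of those plugs could land in dense bacteria. The slice contains attractant that killed cells never ate. Neighbouring fronts bend toward it and can merge, leaving a thin track behind an infection that moves with the edge. Closure on the order of 15 cm out is plausible, right among your coordinates.

Transfer leading-edge cells repeatedly until migration speed holds constant. Start them at one corner of a 24-cm tray of 0.2–0.3% agar, with phage about 2 cm ahead and mineral oil on top to prevent drying. Test a dilution series, as some phages need thousands of particles to travel stably.

Record for 48 hours and subtract neighbouring frames to find the front. The track is established when gap width flattens out and the infection moves as fast as the front. Put wide rows of plugs before the closure point and only a single file beyond it, provided the track is wider than your punch. Consult the raw images too, since lysis continues behind the front.

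To predict coordinates for other layouts, build a reaction-diffusion-advection model:

- Above all, give nutrient R and attractant a their own equations, and use roughly 1/CV² infection stages, where CV is the latent period's coefficient of variation. One pooled resource or exponential latency would reproduce your misleading outline.
- Scale lysis as ηf and burst size as 1+βf, with phage constants η and β, f = R/(R+K), and growth half-saturation constant K.
- Have infected cells feed and swim without division.
- Use drift χ∇ln[(1+a/a₋)/(1+a/a₊)], with sensing limits a₋ and a₊.
- Smoothly suppress phage reactions under one virion per grid cell.

Calibrate chemotactic strength χ and cell diffusion against front speed. Verify the evolving shapes and one new geometry without recalibrating before programming the robot. These predictions assume uniform agar and do not cover evolving resistance.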